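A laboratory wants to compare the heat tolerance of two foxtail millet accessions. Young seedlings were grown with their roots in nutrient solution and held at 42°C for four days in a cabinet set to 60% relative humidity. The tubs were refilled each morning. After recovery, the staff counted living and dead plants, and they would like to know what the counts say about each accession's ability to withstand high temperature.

Start with how a seedling comes to be counted dead. Heat can injure its cells directly, or its shoot can dry out. Shoot water changes by uptake minus transpiration, so a full tub cannot prevent a deficit when uptake lags.

Transpiration is roughly proportional to stomatal conductance times vapor pressure deficit. For air at T °C, that deficit in kPa is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), about 3.3 here. The counts may therefore reflect both water retention and cellular protection.

As RH approaches 100%, the last factor approaches zero while the heat remains. It follows that two humidities help separate the causes. Heat both accessions in moderate and near-saturated air, replenish the solution, and score after ten days of recovery, choosing a duration that avoids universal death or survival. If the gap between accessions shrinks in humid air, water loss is implicated. Any remainder suggests other protection.

Young rice can survive better in saturated air despite losing evaporative cooling. That evidence is narrow, so check the direction in millet by following leaf water content and leaf temperature.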